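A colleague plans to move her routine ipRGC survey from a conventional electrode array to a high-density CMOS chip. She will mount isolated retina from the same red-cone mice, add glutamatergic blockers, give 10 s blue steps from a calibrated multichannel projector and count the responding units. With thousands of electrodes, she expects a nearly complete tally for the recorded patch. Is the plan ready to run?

Counting responders to 10 s steps under blockade is standard, but in multielectrode recordings from these mice it can miss about two thirds of putative ipRGCs. Denser electrodes sample more cells, yet still cannot detect a current that leaves firing unchanged.

She should begin without drugs, using the projector to make cone-matched spectra with high and low melanopsin excitation, both bright enough that temporary rod saturation is expected. Ten 10 s steps of each should be interleaved from darkness, 80 s apart. A unit passes if the high spectrum produces greater sustained or prolonged firing (t-test, p < 0.0025) with no equivalent onset rise.

Her usual screen comes next. The groups may barely overlap, so she should accept either pass and report them separately. Limited data put false positives at perhaps a third, which she can check with melanopsin knockouts.

Since labs see different outcomes, she should first try a few retinas, shuffling spectral labels and adding 60 s blockade steps. If spectral-only passes are at chance, she should drop that test, and if longer steps recover most, she should lengthen hers. Otherwise, she should run both.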